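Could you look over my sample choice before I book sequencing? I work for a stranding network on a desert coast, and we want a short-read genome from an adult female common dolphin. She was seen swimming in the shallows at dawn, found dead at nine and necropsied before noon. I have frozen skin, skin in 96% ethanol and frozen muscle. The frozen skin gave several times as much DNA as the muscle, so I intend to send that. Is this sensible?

A hasty answer would see a desert stranding, recommend muscle and cost you yield for no reason. Frozen deep muscle earns its place when a carcass has mummified, because long-exposed skin can give plentiful but broken DNA. Your dolphin was alive on the morning she was sampled, so that exposure never happened.

Go ahead with the frozen skin. Labs do not all find the same tissue best, so run the usual gel to confirm long fragments, check the amount and purity against your provider's specifications, and send the extract.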